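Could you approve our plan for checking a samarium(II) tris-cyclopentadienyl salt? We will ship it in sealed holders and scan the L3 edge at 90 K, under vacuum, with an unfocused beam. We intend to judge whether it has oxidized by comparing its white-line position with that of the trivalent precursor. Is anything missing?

Whenever identity rests on a peak's location, I ask whether the alternatives could land together and be confused. A six-subunit protein, for example, can leave a sizing column just where a four-subunit one is expected.

The lanthanide version arises when reduction adds a 5d electron, as in holmium. The white line barely moves, intact samples seem oxidized, and one must look for the loss of a second-derivative minimum 2–3 eV below it.

Samarium(II), however, is 4f⁶5d⁰. Its added 4f electron lowers the white line by 7–8 eV, which is easily resolved. Go ahead as written. Intact material will peak well below the precursor, and oxidation will show as a separate peak at the trivalent energy.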